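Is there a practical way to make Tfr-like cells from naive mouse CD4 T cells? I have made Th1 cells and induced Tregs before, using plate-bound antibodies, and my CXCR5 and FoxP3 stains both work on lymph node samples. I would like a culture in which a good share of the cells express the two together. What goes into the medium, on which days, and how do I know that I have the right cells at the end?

You need just one culture, with TGF-β as its only added cytokine. It turns on both FoxP3 and CXCR5, and the IL-2 that activated cells secrete is enough to maintain the first while allowing the second.

1. Coat a flat-bottom 96-well plate with anti-CD3 and anti-CD28, both at 2 µg/mL.
2. Put 4×10⁴ naive cells into each well in 200 µL complete RPMI.
3. Include TGF-β, anti-IFN-γ and anti-IL-4 as you seed. Try 5 ng/mL, 10 µg/mL and 10 µg/mL respectively, then titrate. If TGF-β arrives a day late, you will get FoxP3 with hardly any CXCR5.
4. Leave the cells in those wells. FoxP3 comes up first, so a scarcity of double-positives on day 1.5 is normal.
5. Collect on day 3.5, when roughly 40% or more should be double-positive. Sorting them alive requires a FoxP3 reporter.
6. Confirm FoxP3 by intracellular staining, as reporters can linger. Look for high Bcl6 and PD-1, low CD25, and expression of GITR and c-Maf.
7. Test whether the sorted cells suppress Tfh-driven switching of B cells to IgG1.

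Resist combining a Treg recipe with a Tfh recipe. Extra IL-2 represses CXCR5, anti-IL-2 lowers FoxP3, and IL-6 with IL-21 leaves almost no FoxP3 by harvest. Saving those two cytokines for a second stage still gives CXCR5+ cells that mostly lack FoxP3. They suit Tregs sorted from immunised mice, which keep their FoxP3.

On your first run, set the gates using wells without TGF-β, wells with added IL-2, and wells with IL-6 plus IL-21. Too many cells with FoxP3 alone points to excess IL-2 or late TGF-β, and too many with CXCR5 alone points to insufficient IL-2. The expected yield comes from a single laboratory, so establish yours before scaling up, and then add wells at the same density.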